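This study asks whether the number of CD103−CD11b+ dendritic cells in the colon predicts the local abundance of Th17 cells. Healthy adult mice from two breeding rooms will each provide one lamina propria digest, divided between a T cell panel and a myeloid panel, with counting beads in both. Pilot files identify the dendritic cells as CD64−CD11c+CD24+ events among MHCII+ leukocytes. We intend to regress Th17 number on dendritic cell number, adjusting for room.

**Predictor.** Dendritic cells (DCs) will be defined using CD14 and CD26 jointly. The pilot gate admits atypical macrophages lacking CD64, F4/80, CD88 and CX3CR1. These induce Th17 cells poorly in culture, and counting them could distort the slope. Together with a Th17-inducing DC subset, they form a CD14+ fraction of about 30%, so excluding CD14 would remove cells central to our hypothesis.

**Gating.** We will exclude Ly6C+, CD64+ and CD88+ events from live, lineage-negative CD45+MHCII+ cells, then select CD11c+CD24+CD103−CD11b+ cells. On a plot of CD14 against CD26, CD14−CD26+ and CD14+CD26+ events will count as DCs, and CD14+CD26− events as macrophages. Staining controls will fix the boundaries.

**Model input.** Each animal's parent count will be multiplied by its own combined CD26+ fraction. Colon segments will be matched because composition varies along the organ. Pilot files will stay out of the regression.

**Verification.** These assignments rest on one laboratory's work, so we will check that sorted DCs phagocytose weakly while the macrophages readily ingest zymosan.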